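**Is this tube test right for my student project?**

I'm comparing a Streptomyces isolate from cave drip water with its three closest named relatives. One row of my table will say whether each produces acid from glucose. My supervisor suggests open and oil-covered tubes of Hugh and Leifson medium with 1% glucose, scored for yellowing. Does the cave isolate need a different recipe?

No, it doesn't. You would start without sugar if you were looking for carbonate dissolvers on minimal agar, because glucose blocks halo formation by many cave Streptomyces there. Your table concerns the breakdown of glucose itself, and carbonate plays no part in the reading.

Inoculate both tubes for each strain, with uninoculated and sugar-free controls, and confirm growth. Provided the controls don't yellow, yellow in just the open tube means oxidation, and yellow in both means fermentation. Use your supervisor's 1% glucose recipe for all four strains.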